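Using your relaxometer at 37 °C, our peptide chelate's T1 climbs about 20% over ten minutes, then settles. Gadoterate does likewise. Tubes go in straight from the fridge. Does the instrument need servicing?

No, this looks like your samples warming up. T1 of small gadolinium chelates lengthens with temperature, and ten minutes is a normal time to get from the fridge to 37 °C. Gadoterate doing the same argues against a problem with your peptide.

1. Prewarm the tubes in a 37 °C block or bath for 10–15 minutes.
2. Wipe each dry, transfer it quickly and allow another two or three minutes in the probe.
3. Accept T1 once consecutive readings agree within about 1–2%.

Your settled values should be fine, but repeat any taken during the climb. If a prewarmed tube still drifts, check the bath and probe temperatures with a thermocouple in a dummy tube. Service is only worth requesting if the probe cannot hold its set temperature.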